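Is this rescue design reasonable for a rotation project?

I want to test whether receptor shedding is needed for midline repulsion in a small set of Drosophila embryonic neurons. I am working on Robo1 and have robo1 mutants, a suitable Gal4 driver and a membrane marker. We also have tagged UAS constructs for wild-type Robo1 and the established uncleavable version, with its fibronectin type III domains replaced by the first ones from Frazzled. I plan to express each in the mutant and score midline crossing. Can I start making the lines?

Yes, go ahead. This swap becomes a concern when it is carried into another receptor on the strength of family resemblance. In cultured cells, Robo3 with the same replacement is still cleaved and loses detectable association with RPTP69d, which helps it accumulate at the surface. A Robo3 project would therefore need cleavage mapping and a screen for mutants that keep partner binding.

You are using the established construct in Robo1, the receptor it is known to protect. Its failure in Robo3 does not undermine that use, so an ordinary rescue experiment is appropriate.

1. Sequence both plasmids to confirm the tags and the original swap junctions.
2. Insert them at the same genomic landing site so that position effects are comparable.
3. Cross each into the robo1 mutant with your driver and marker. Use marked balancers to identify homozygous mutant embryos.
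4. Include mutants with the driver and marker but no rescue construct, plus controls with normal robo1. Raise all crosses at the same temperature.
5. Stain for the tag to check that both receptors are expressed similarly and reach the axons, as you would for any rescue.
6. Score stage-matched embryos blind to genotype. For each embryo, divide the number of segments with inappropriate crossing by the number scored. Treat embryos as the replicates, and collect them from independent crosses.
7. Confirm that the wild-type transgene rescues, then compare the uncleavable version with it and with the unrescued mutant.

If wild type rescues and the uncleavable receptor does so poorly despite similar expression and localization, that supports a requirement for cleavage in these neurons. If both rescue, cleavage appears dispensable for this readout at that expression level. If neither does, check the driver's timing and strength before drawing a conclusion.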